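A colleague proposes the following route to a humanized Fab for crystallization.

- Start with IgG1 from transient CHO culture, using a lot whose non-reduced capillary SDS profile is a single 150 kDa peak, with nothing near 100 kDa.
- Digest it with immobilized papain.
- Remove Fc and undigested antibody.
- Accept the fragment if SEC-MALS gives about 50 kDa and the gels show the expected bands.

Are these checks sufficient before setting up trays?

The 50 kDa material in this plan arises when papain cuts the hinge of an assembled antibody. Each released arm keeps the heavy and light chains it had in the parent, so the fragment's pairing is settled before digestion begins.

Size and gel bands fall short when Fab is made by co-expressing separate chains. Certain humanized Fd (VH-CH1) chains leave transiently transfected CHO cells as disulfide-linked homodimers, which look like Fab by both measures. Preparations made that way need non-reduced intact LC-MS to distinguish Fd–light from Fd–Fd.

Here, however, the starting material is full-length IgG, in which a heavy-chain homodimer would run near 100 kDa. The chosen lot has nothing there. Its arms are already correctly paired, and papain does not exchange their partners.

What remains to be checked is residual IgG, Fc, overdigestion and aggregation, which the proposed cleanup, gels and SEC-MALS address in the usual way. I approve the plan as written. Pool the monomer fractions that pass and set up the trays.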